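**Low coupling yields**

Read hastily, more fungal "plant pathogens" in a grass pot's soil means more pressure on the grass. However, one fungus, probably a parasite of overlooked moss, can account for the difference. A sum over a wide category can grow without any growth in the part that matters.

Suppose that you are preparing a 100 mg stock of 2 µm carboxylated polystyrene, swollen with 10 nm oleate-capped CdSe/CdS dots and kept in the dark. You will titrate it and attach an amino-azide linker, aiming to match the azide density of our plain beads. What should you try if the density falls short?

Titration is also a sum over a wide category. Couplable carboxyls are the equivalent of the grass's own pathogens, while oleate apparently pads the count with groups the linker cannot reach. A healthy total would wrongly direct blame at the reagents.

Unlike sequence reads, this total cannot be sorted afterwards, so a separate assay is needed. The dots build up on the surface, probably covering carboxyls, and can reduce capacity to a third of the plain beads' even as titration increases.

1. Activate replicate 5 mg samples of loaded and plain beads with excess EDC/sulfo-NHS in MES, pH 5, for an hour. Include no-EDC controls.
2. React overnight with saturating N-APPA in phosphate, pH 8.
3. Wash, then cleave with 4 mM TCEP for 45 minutes.
4. Pellet, wash twice, and read the pooled supernatants at 343 nm (ε = 8,000 M⁻¹cm⁻¹).
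5. Reset the azide target using the loaded beads' capacity.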